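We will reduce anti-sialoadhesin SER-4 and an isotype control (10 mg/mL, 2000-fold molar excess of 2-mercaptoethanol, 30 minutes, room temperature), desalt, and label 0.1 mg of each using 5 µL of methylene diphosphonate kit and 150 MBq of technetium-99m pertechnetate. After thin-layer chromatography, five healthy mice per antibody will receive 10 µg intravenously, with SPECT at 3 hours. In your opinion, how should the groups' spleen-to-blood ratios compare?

Direct labelling uses mercaptoethanol to open a few accessible disulphides, mainly those between antibody chains. Stannous ions in the kit reduce pertechnetate, and the technetium passes from diphosphonate to the new thiols. Could this treatment spoil sialoadhesin binding? That would require disruption of the variable domains, whose disulphides are buried and largely protected without heat or denaturant. A 2000-fold excess for 30 minutes at room temperature is a conventional mild reduction, and noncovalent contacts keep the chains together. Technetium also occupies only roughly one antibody molecule in a hundred, or somewhat more counting technetium-99 carrier. Binding should be well preserved.

I expect a much higher spleen-to-blood ratio with SER-4, probably by severalfold or more. Sialoadhesin-rich macrophages around the splenic marginal zone are readily reached from the blood, so they should capture a 10 µg dose well within 3 hours. Uptake in liver and bone marrow will further lower circulating activity. The isotype control should remain largely in the blood, giving a ratio below one. The design is suitable for showing this difference.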